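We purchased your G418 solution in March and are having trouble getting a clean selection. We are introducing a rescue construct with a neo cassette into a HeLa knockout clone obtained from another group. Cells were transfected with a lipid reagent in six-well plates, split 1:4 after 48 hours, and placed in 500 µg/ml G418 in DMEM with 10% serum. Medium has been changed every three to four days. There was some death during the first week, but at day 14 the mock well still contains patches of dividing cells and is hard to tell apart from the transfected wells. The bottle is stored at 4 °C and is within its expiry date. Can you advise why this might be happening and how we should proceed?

The most likely cause is that 500 µg/ml is too low for this clone at the density used. G418 kills crowded cells slowly, and HeLa split 1:4 can become confluent before it takes effect. The other main possibility is that the clone already carries neo from the knockout procedure, although early death followed by patchy survival fits incomplete selection better.

We suggest proceeding as follows:

1. Ask the originating group which markers were used, or test untransfected cells for neo by PCR. If it is present, move your construct to an unused marker, as more G418 will not help.
2. Check whether your dose refers to active G418 or total weight, using the label and certificate of analysis, and correct for potency if necessary.
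3. Run a kill curve on the knockout alongside ordinary HeLa cells. Seed at about 20% confluence and test 0, 200, 400, 600, 800, 1,000 and 1,400 µg/ml, renewing the medium every two to three days.
4. Compare the two lines. If both die, use the lowest dose that kills all knockout cells within 7 to 10 days. If only the knockout survives high doses, it is already resistant. If both survive, the solution may have lost activity, so please send us the lot number and compare it with a fresh bottle.
5. Repeat the transfection, ideally with linearized plasmid and a GFP control well to check efficiency. At 48 hours, split 1:10 and 1:20 into 10 cm dishes under selection, treating the mock identically.
6. Pick colonies once the mock is completely dead, usually after two to three weeks, and confirm rescue protein expression in several clones before freezing early stocks.

If you need another marker, puromycin at about 1 to 2 µg/ml or hygromycin at 200 to 400 µg/ml usually works for HeLa, subject to a kill curve. We recommend starting afresh, since the current wells probably contain many untransfected cells. Your storage at 4 °C is appropriate.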